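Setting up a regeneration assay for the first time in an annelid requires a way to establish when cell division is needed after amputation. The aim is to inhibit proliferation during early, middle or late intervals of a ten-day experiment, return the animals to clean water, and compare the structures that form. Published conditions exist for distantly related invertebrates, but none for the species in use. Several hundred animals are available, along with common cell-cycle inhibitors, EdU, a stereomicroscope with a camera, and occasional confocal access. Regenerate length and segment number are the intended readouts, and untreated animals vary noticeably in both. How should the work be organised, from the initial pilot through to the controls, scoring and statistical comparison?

Start with hydroxyurea, and first establish that you can switch proliferation off and back on, since the timing comparison depends on it.

1. Map normal regeneration in about 30 size-matched worms, cut at the same segment. Photograph daily and give subsets a one to two hour EdU pulse, starting at 100 µM, on days 1, 2, 3, 5 and 7.
2. Test 0, 1, 5, 10 and 20 mM hydroxyurea for three days on about eight amputees each, renewing daily. Choose the lowest dose that suppresses EdU by around 90% while intact worms stay healthy.
3. Check EdU 6, 24 and 48 hours after washout. If recovery is slow, shorten exposure or try aphidicolin at roughly 5 to 30 µM with matched DMSO controls.
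4. Use equal windows, such as days 0 to 3, 3 to 6 and 6 to 9, adjusted to your time course. Include untreated and continuously treated groups, all with identical water changes, temperature and feeding.
5. House worms individually and randomise within size classes. About 24 per group, spread over three batches, detects differences of roughly 0.8 standard deviations before multiplicity correction. Add a few per window for EdU, fixing them for one confocal session.
6. Photograph at each window boundary and day 10, relaxed consistently, for example in isotonic magnesium chloride mixed equally with seawater for marine species. Score length, segments and terminal structures blind, defining a segment beforehand, such as by chaetae. Record deaths separately from failed regeneration.
7. Make day 10 length the primary outcome, modelled with treatment, batch and initial body width. Analyse segments with a count model, use Dunnett comparisons against controls, and compare windows directly, reporting confidence intervals.

Late treatment leaves less recovery time, so follow a subset until equal times after washout to separate delay from lasting failure. Confirm the key window with a second inhibitor, such as nocodazole, because hydroxyurea also causes DNA damage.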